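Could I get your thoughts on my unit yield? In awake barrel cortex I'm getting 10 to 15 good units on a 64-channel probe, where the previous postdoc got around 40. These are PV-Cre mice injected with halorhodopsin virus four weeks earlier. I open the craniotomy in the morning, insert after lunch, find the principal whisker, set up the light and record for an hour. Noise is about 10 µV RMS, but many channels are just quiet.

My best bet is that the cortex is deteriorating between the morning craniotomy and insertion, through drying, swelling or drilling damage. Your noise is fine, so quiet channels suggest few healthy, active neurons nearby.

Make a small craniotomy the day before, which also lets the anesthetic wear off. Drill in short bursts with cool saline, leave the dura intact and seal with Kwik-Cast. Keep it under saline once uncovered, including during whisker mapping.

Insertion damage comes next. If the surface dimples, nick the dura, then advance at 1 to 2 µm/s and wait 20 to 30 minutes. Third is injection damage or halorhodopsin overexpression. Record 200 to 300 µm from the injection track, and if histology shows cell loss or blebbing, dilute the virus to the low 10¹² vg/mL range.

Less likely, strong PV silencing during light setup may leave cortex persistently quiet with intermittent bursts. This varies between labs and may not hold in barrel cortex, so compare light-off firing, burstiness and whisker responses before and after setup. Start dim and stop at the first clear rise in spontaneous firing.

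To separate the other causes, record without light from an uninjected mouse using a protected craniotomy and slow insertion, then from an injected one. Good yields in both implicate your old preparation or light setup, while a poor yield only in the injected mouse implicates the injection. If both are poor, clean the probe in 1% Tergazyme, check impedances and try another.

Before using a mouse, sort one of the postdoc's files yourself, since your definitions of good may differ. Also plot where your quiet channels sit. Layer 2/3 normally fires sparsely, but the same sites staying quiet at different depths points to the probe.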